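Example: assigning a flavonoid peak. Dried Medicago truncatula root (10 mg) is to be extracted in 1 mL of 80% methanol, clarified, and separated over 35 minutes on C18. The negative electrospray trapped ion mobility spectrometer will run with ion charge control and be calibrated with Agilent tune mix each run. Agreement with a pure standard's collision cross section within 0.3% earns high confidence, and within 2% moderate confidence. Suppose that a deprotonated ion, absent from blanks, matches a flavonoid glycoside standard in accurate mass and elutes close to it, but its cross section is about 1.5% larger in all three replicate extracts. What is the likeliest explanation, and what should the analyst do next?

Accurate mass supports the formula, but flavonoid glycosides have many isomers, differing in sugar, attachment site or aglycone, that elute close together. A reproducible 1.5% difference is five times the high-confidence tolerance, and calibration each run makes drift a poor explanation.

Could other root compounds crowd the trap and shift the value? That would require excessive stored charge as this peak elutes. The 35-minute separation spreads out the modest extract load, and ion charge control limits filling, so a shift this large is unlikely. Neutral matrix compounds mainly affect ionisation and therefore intensity, leaving the ion's shape alone.

The likeliest explanation is an isomer of the standard with a slightly more extended structure. The analyst should record a moderate-confidence annotation without assigning the standard's exact identity, then co-inject extract and standard, looking for two chromatographic or mobility components, or a broadened peak if they are incompletely resolved. MS/MS can then compare the aglycone and sugar losses and indicate which isomeric standards to run for a match within 0.3%.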